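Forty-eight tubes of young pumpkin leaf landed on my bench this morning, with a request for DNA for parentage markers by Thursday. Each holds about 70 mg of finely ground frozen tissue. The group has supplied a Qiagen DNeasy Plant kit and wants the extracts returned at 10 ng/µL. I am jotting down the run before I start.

Is the heated lysis worth keeping? With Norgen's CTAB-based columns, young leaves of crops like this can give more DNA at room temperature, possibly because heat extracts substances that hamper binding. But I have DNeasy, which lyses with SDS. Skipping heat has no known advantage with that chemistry and might lose DNA, though evidence on that is slight. I will incubate for the usual ten minutes at 65°C, finish according to the handbook, and dilute each extract to 10 ng/µL from its own fluorometer reading.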